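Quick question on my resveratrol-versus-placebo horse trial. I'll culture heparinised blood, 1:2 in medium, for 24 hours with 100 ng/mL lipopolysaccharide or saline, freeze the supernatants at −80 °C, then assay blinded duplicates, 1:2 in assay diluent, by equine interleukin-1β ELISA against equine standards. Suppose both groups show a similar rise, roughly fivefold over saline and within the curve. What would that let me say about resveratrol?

A fivefold rise within the curve shows that the cells responded and that the assay could register a change. One concern is that plasma or medium could alter antibody binding, since your wells will still contain roughly a fifth plasma while the standards are presumably in diluent. That could shift absolute concentrations, but both groups share the same matrix, and a proportional loss of recovery cancels in the comparison. To hide a real effect, interference would have to differ by treatment or severely compress the response. Neither is likely with an equine assay showing clear induction. Spike recovery and dilution linearity on a few samples would support the absolute values.

The other consideration is that 100 ng/mL lipopolysaccharide is a strong stimulus for horse blood, so you could miss a shift in sensitivity that appears only at low doses. A substantial reduction in the capacity to release interleukin-1β should still show, so this limits the scope of the finding without undermining it.

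You could say that resveratrol, at this dose and duration, did not detectably alter lipopolysaccharide-induced interleukin-1β release in whole blood ex vivo. Report the between-group ratio with its confidence interval to show how large an effect you can exclude, and check that the saline and stimulated concentrations are similar as well as the fold changes. That is a sound negative result for this regimen and endpoint, though it leaves other cytokines, tissues and higher exposures untested.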